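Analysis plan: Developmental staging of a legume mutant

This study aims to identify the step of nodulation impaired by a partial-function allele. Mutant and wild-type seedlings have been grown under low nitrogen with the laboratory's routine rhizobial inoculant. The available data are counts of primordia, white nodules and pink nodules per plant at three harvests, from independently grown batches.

Assigning a stage from these counts could place the defect too early, since a suboptimal partner can slow a weak mutant without visibly slowing wild type. We will therefore run the routine strain alongside a highly compatible one at matched density, choosing the latter by wild-type shoot dry weight under low nitrogen. For each structure and harvest, we will estimate the genotype difference within strains and test the genotype-by-strain interaction. Defects found with both will be attributed to the allele under our conditions. Those that change will be reported as strain-dependent.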